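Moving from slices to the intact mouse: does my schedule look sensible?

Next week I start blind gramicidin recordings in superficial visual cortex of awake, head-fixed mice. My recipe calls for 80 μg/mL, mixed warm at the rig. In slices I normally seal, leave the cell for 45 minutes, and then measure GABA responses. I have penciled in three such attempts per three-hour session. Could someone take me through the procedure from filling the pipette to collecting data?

Change the 45 minutes to 10. With your recipe, patches that are going to work generally open within about 10 minutes of sealing, with series resistance (Rs) dropping around twentyfold. Those that have not reached 100 MΩ by then reportedly never come good. Your schedule spends 35 unnecessary minutes on each dud, so two of them cost over an hour that could have gone to other neurons.

Make the solution at the last moment. Bring 141 mM KCl, 9 mM NaCl and 10 mM HEPES to 37 °C, then add your gramicidin from a 4 mg/mL stock in DMSO to give 80 μg/mL. Give it 40 seconds of vortexing and 20 seconds of sonication before back-filling.

As soon as you have a gigaseal, start a stopwatch and check a −10 mV step every 30–60 seconds. Divide 10 by the transient's peak in nA to get Rs in MΩ. Do that for both the raw peak and an exponential fit extrapolated to the start of the step, and take the mean.

Once Rs settles under 100 MΩ, collect data. If the stopwatch reaches 10 minutes and you are still over, change pipettes. Don't let a gentle downward creep talk you into another half hour.

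Coming from slices, you may mistake such quick access for a break-in. Judge that by the GABA-A reversal potential, which is typically in the low −60s of millivolts in awake cortex. A rupture admits pipette chloride and moves it abruptly and persistently toward zero. Break in on purpose when you finish to confirm that this jump occurs. Keep Rs compensation switched off, since big current swings in vivo can promote rupture, and apply Vm = Vcommand − 0.9 × I × Rs afterward.

This is one lab's working rule, so graph your first Rs time courses, duds included. Widespread failure calls for a new batch before a longer wait. If your good cells only just make it, let a few stragglers run on, and relax the limit only if they prove usable.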